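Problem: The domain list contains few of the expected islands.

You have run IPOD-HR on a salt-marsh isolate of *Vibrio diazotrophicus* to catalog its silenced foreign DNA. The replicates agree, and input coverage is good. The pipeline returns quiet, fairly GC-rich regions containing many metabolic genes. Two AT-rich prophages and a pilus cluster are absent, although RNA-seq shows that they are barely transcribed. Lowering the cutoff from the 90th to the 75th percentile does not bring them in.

Likely cause: Silencer-bound DNA can be depleted from the interphase, as H-NS regions often are in *V. cholerae*. No positive cutoff captures it.

Remedy: Look for sustained negative scores across the missing islands. Flip the sign of the whole track, recalculate the percentiles and rerun the caller, saving these domains separately from your originals. Confirm that each is already depleted against input before polymerase subtraction, because subtraction can produce false troughs at active genes. Treat the survivors as H-NS candidates until ChIP or derepression in a deletion strain supports them.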